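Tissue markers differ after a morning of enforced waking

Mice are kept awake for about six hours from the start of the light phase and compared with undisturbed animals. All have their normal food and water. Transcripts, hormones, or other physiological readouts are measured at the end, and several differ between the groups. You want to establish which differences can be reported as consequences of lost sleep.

Mice with the same access to food can end the session in different energy states. Deprived animals may lose about 5% of their weight, and intake may be flat or more than double. Either hunger or feeding can then pass for a sleep effect. The weight evidence is limited to young male C57BL/6J mice and laboratories disagree, so test your own conditions.

1. Measure intake and weight in both groups first, since these determine the design. Allow for spilled chow. Weigh each mouse at collection time on two baseline days and after treatment, and express the change relative to its own baseline mean.

2. If deprived mice eat more, match intake or take food away from both groups. Check weight anyway, because they may still be in deficit.

3. If weight falls, do not rely on pair-feeding, which equalizes only what is eaten. Run three groups in home cages with water: undisturbed with chow, deprived with chow, and undisturbed without chow for the same six hours.

4. Pilot that fast and adjust it until the weight losses agree. Record sleep, as hungry mice may stay awake.

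5. Estimate the shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake across the deprivation. The answer is approximate because it does not measure expenditure.

6. Where weight falls, also consider giving a deprived group palatable or supplemental food, alongside sleeping controls on the same diet. Confirm that this prevents the loss. Supplementation and weight matching are reasoned controls that still await validation.

7. Collect at one circadian time without refeeding. Rebound eating can confound recovery samples.

8. Measure corticosterone. Fasting and deprivation both raise it, and handling stress remains uncontrolled.

9. Compare deprived mice directly with each undisturbed group. The strongest candidates differ from both and persist with supplementation. Anything fasting reproduces may be metabolic.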